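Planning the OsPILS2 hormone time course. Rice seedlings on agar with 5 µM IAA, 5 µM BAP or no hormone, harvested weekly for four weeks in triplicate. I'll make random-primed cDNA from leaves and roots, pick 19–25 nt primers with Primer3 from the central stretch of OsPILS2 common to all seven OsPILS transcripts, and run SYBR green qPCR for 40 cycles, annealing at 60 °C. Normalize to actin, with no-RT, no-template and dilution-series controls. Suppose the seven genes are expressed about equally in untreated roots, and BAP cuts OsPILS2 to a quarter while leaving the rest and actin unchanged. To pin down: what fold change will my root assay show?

Let's count what our primers can copy. We are choosing them from a stretch common to all seven OsPILS transcripts, so we should expect all seven cDNAs to amplify. Primer3 will check melting temperatures and hairpins, but given only this sequence it will not make the pair specific to OsPILS2. SYBR green then reports all the products together.

We can give each gene one unit in untreated roots, for a total of seven. After BAP, OsPILS2 contributes 0.25 and the others still contribute six. Actin is unchanged, so our ratio is 6.25 divided by 7, or about 0.89. A true fourfold drop would delay the threshold by two cycles, whereas this delays it by only about 0.16 cycle, comparable to ordinary scatter between wells.

Could small sequence differences rescue us? They would have to suppress the other six very strongly. Even if each registered at only a tenth of the OsPILS2 level, we would get 0.85 divided by 1.6, or about 0.53. Annealing at 60 °C cannot discriminate between identical sites, and an occasional internal mismatch in a 19–25 nt primer is often tolerated. Once copied, those templates carry perfect primer sites anyway.

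Would our controls warn us? The no-RT and no-template wells would stay clean, and a mixture of similarly amplifying templates would give an excellent dilution series. Even a melt curve could show one peak, since the products would be so alike.

So our root assay will show roughly 0.9-fold expression, which we would probably read as no change, instead of the true 0.25. Before running it, we should align all seven transcripts and move the primers to a region unique to OsPILS2, such as a divergent untranslated region, with distinguishing bases at their 3′ ends. We should then check the pair against the rice transcriptome and confirm specificity by sequencing the product or testing the other six templates.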